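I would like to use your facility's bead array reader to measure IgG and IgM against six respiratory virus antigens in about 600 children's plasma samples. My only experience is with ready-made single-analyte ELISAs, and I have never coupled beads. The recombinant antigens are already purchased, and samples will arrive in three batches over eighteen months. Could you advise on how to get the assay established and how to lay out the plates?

I'd allow two to three months for development, then test all 600 samples together if you can wait. Start by booking reader training and confirming compatible bead regions.

1. Couple each antigen to its own magnetic bead region with an EDC/sulfo-NHS kit, trying 1, 5 and 10 µg per million beads. Antigens must be free of Tris and carrier protein. Include a BSA-only control bead.
2. Confirm coupling with positive sera, then compare single and multiplexed beads for interference.
3. Pilot about 20 plasmas at 1:100, 1:1,000 and 1:10,000. Use separate IgG and IgM plates, 1,500 beads per region per well and PE-labelled secondaries at 2 to 4 µg/mL, counting at least 50 beads per region.
4. Use IgG absorbent for IgM to limit competition and rheumatoid factor interference. Aim for between-run CVs below 20%.
5. Give each plate duplicates of an eight-point reference pool curve, a blank, three controls (negative, low and high) and 36 samples. That makes 17 plates per isotype. Randomise study groups and arrival batches across plates, keeping each child's samples together.

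If you need interim results, repeat 20 to 30 bridging samples with each batch, since coupled beads can drift. Either way, freeze enough single-use reference and control aliquots at −80°C for the whole study.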